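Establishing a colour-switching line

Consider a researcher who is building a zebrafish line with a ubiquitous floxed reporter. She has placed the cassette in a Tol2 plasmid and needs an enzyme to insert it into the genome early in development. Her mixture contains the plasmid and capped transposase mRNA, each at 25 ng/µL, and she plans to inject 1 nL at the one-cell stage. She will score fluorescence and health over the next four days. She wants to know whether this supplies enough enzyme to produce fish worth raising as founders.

The customary approach is to inject tens of picograms, and its weakness is that the amount does not transfer from a message to a ready-made enzyme. TAT-Cre protein is the cautionary case. It produces no visible recombination at 50–100 pg and needs about 1 ng per zygote to convert most healthy larvae completely. The likely explanation is that injected protein is never replenished.

Here, however, the enzyme is supplied as mRNA. Each transcript is translated many times, so the embryo manufactures its own transposase and the reason for a nanogram dose is absent. Her 25 pg is a conventional amount for Tol2 transgenesis, and she should use it unchanged.

She should keep the mixture on ice and free of RNase, inject 1 nL into the cell, and retain uninjected siblings for comparison. Patchy fluorescence is normal in this generation, because integration occurs in only some cells. She can then raise healthy larvae with broad expression and outcross the adults to find those that transmit the reporter.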